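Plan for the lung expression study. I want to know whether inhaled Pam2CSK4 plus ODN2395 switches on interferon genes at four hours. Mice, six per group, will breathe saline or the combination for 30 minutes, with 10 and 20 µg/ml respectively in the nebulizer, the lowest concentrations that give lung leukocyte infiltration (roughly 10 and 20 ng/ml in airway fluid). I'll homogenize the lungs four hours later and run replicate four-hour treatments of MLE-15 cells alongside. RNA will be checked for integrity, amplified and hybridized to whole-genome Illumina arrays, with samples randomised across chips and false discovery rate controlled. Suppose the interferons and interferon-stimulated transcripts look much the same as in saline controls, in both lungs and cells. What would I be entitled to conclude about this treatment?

The obvious reading is that this treatment does not appreciably switch on interferon genes or their downstream programme at four hours, either in whole lung or in MLE-15 cells.

That reading would be empty if the dose did nothing or the arrays could not see induction. The concentrations are the lowest that work, but they were chosen because they bring leukocytes into the lung. Recruitment requires local signalling and chemokine production, so the exposure is biologically active. A higher dose, particularly of the ODN, might engage other pathways, but my question concerns this regimen.

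As for sensitivity, interferon transcripts themselves are scarce and could be missed if only a few cells made them. Their targets are much harder to miss. Small amounts of interferon act on many neighbouring cells and raise Isg15, Ifit1, Rsad2 and Irf7 severalfold or more within a few hours. Six mice per group, with intact RNA and randomised chips, should readily reveal a coordinated change of that size. Four hours is also a reasonable time to look for a direct response to TLR ligands.

The same arrays carry their own positive control. I expect Cxcl1, Cxcl2, Ccl20 and other NF-κB targets to rise, and I'll report those beside the interferon set for lungs and cells separately, with fold changes and confidence intervals. A wholly flat array would point to a failed exposure or assay, but there is little reason to expect one at a dose that inflames the lung.

The straightforward reading holds. At this dose, which is sufficient to recruit leukocytes, inhaled Pam2CSK4 plus ODN2395 produces no substantial interferon transcriptional response in the lung at four hours, and the epithelial cell result agrees.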